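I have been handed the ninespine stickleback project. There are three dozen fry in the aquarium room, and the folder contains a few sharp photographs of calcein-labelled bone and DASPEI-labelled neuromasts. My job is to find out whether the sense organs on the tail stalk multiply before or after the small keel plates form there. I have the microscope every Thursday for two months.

Restaining the same fry is tempting, but in threespines repeated DASPEI reportedly becomes unreliable, and missed neuromasts would make multiplication look late. I'll follow plates in eight fry with weekly calcein alone. The others will be sampled in batches, getting calcein, then a single DASPEI bath a day later, before imaging and retirement. Ordering them by plate count will give me an inferred sequence. Results differ between laboratories, and ninespines may be unaffected, so I'll check spare fry restained all eight weeks against stage-matched siblings seeing the dye for the first time.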